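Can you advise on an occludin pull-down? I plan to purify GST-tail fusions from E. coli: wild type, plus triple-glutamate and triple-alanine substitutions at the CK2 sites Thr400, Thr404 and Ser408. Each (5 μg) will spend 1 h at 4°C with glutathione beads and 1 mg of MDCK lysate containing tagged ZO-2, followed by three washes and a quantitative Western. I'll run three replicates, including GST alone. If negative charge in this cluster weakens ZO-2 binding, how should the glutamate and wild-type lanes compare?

Occludin tail made in E. coli should be unphosphorylated at these sites. The comparison is therefore between a neutral wild-type cluster and one carrying three added negative charges, with alanine testing the loss of the hydroxyl groups.

The lysate, however, supplies CK2 as well as ZO-2, and could phosphorylate the wild-type bait until it resembled the glutamate version. Erasing the contrast would require modification of a large fraction of roughly 100 pmol of fusion protein. At 4°C for one hour, with cellular ATP diluted and being consumed, and none added, that is unlikely. Any EDTA in the buffer would suppress it further. The alanine bait provides a useful comparison because it cannot be phosphorylated at these positions.

The lysate also brings glutathione and endogenous GSTs, which could compete with bait for the beads. A milligram of lysate protein carries roughly tens of nanomoles of glutathione, giving around 0.1 mM or less in a typical incubation, far below the roughly 10 mM used for elution. Ordinary bead volumes have ample capacity for both bait and cellular GSTs, and any competition should affect all three fusions alike.

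Washing removes weakly bound ZO-2 along with background, so a faster-dissociating complex will lose more signal. This could enlarge the difference, meaning that the band ratio is not an affinity ratio, but it should not reverse the order.

If negative charge weakens binding, the glutamate lane should contain less ZO-2 than the wild-type lane, normalised to recovered full-length bait. Alanine should resemble wild type, provided the hydroxyl groups are not themselves important contacts, and GST alone should show little or none. The reduction may be partial, since glutamate carries less charge than phosphate. The planned experiment is suitable for this comparison.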